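Read hastily, the brightness of a lipid nanoparticle containing the dye Rhod-DOPE seems to measure its surface, where phospholipids are expected to sit. When premixed into mRNA particles, however, this labelled lipid tracks volume, so size differences get exaggerated. Its negative charge probably carries it into the core.

Likewise, peptides bearing phosphate normally cling to iron-loaded resin, but can slip past once given mass tags for quantification. The mechanism is uncertain, though loading in less acid helps. Both labels seem to alter where their carriers end up.

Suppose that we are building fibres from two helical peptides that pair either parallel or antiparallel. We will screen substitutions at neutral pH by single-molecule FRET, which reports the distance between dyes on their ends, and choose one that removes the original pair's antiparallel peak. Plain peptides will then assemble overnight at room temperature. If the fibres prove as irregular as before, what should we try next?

Screening and building would use chemically different molecules, and an attached group can shift the balance between competing arrangements. Parallel versus antiparallel is our counterpart of surface versus core, or bound versus washed away. The dyes have different surroundings in each pairing, and might have helped to remove that peak. Adjusting assembly conditions could then waste months on a peptide that never had a strong preference. Nor is there a known buffer fix, as there is for the resin.

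In the protein pair dockerin and cohesin, an end-mounted dye can make a weak mutation appear to abolish an orientation that actually stays dominant without dye, even though labelled wild type shows both. Suspect this in the helices, and test it next. Measure the chosen variant, dyed and plain, by an independent method such as disulfide exchange validated to distinguish the pairings. If the dyes are responsible, antiparallel pairs should return in the plain sample. In that event, repeat the screen with the dye-free assay.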